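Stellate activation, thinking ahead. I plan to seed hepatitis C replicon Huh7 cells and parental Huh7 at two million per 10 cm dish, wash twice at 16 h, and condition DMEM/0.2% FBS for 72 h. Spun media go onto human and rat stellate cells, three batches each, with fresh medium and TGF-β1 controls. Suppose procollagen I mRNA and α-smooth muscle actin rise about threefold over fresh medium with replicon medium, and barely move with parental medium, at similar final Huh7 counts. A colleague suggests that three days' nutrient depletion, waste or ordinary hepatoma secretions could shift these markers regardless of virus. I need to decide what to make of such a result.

Conditioned medium carries everything the donor cells have done to it. Over 72 h, Huh7 cells consume glucose and glutamine, release lactate and ammonia, and secrete proteins that stellate cells might respond to. A comparison with fresh medium alone would mix all of this with any effect of the replicon.

The parental medium is the control for those changes. It comes from the same cell background, with the same seeding, washes, serum and conditioning time, and similar final counts mean the overall metabolic load should be broadly comparable. If ordinary spent hepatoma medium activated stellate cells, parental medium would raise the markers too, yet it barely moves them. For depletion or waste to explain a threefold rise, the replicon cells would have to alter the medium very differently at the same cell number. Nothing here suggests that, and it would itself be a difference between the lines rather than a general effect of conditioning.

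My colleague's concern is therefore answered by the design. With both markers rising across three batches in human and rat cells, I would conclude that the replicon-bearing cells release soluble activity that promotes stellate activation, beyond anything supplied by parental Huh7. I'll report replicon against parental medium as the main comparison, with fresh medium as baseline and TGF-β1 as the positive control. Then I'll start identifying the activity by heat treatment, size fractionation and TGF-β neutralisation.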